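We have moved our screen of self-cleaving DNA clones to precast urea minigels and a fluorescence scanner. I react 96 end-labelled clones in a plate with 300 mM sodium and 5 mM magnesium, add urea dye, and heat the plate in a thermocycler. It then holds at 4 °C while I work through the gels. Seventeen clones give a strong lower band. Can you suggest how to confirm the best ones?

Remove that cold hold first. In salty urea dye, uncut guanine-rich DNA can refold within minutes of cooling and migrate like product. Repeat the reactions, quench with twofold EDTA over magnesium, ethanol-precipitate, and wash with 70% ethanol, since chelation leaves sodium behind. Resuspend in 7 M urea and EDTA without added salt. Heat one gel's samples at a time at 90 °C for five minutes and load immediately. Then label each hit differently on either side of the cleavage site. Accept it only if the labels separate into two fragments.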